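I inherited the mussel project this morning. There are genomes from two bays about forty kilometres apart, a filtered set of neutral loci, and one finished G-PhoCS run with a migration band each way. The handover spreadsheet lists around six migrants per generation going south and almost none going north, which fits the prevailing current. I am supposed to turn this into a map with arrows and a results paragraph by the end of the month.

The six bothers me. Beyond an Nm of about 1, another seed could turn that arrow around, probably because such thoroughly mixed populations barely record who moved where. Matching the current could be luck, and I can't trust the tiny northward figure either.

I'll launch three fresh chains with separate seeds. Within each, I'll multiply the mutation-scaled migration rate by the receiving bay's θ and divide by four to get Nm. Averaging chains that conflict would hide the problem, so each gets its own table row.

Agreement alone won't earn an arrow. The cutoff is rough and comes from a narrow range of conditions, so I need simulated sequences with our sizes, split time and sampling. I'll try one-way and equal migration at 0.01, 0.1, 1, 2 and 10, fitting each repeatedly with our settings. Do known directions come back? Does equal migration look unequal?

I'll also check whether FST is near zero. Unless reruns and simulations both hold up, the map gets a plain line labelled "high gene flow, direction unresolved".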